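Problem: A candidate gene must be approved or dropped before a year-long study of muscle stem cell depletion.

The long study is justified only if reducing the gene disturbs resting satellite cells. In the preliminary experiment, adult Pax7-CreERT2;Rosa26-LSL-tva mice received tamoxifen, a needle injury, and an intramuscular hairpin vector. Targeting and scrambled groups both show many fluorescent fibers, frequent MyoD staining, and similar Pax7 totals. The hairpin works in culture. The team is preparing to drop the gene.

**Likely cause:** The injury activated satellite cells in both groups, leaving no resting baseline. Similar Pax7 totals do not settle the matter, since activation can occur without changing them. Postpone the decision.

**Remedy:** Repeat the test with systemic delivery and no muscle damage. The preference of RCAS for dividing cells does not make injury obligatory. Several intravenous doses of concentrated stock can transduce enough TVA-bearing satellite cells to assess a knockdown.

1. Obtain concentrated targeting and scrambled RCASBP(A), each with a U6-driven hairpin and CMV-driven mCherry.
2. Induce a fresh cohort with tamoxifen and wait three days.
3. Inject through the tail vein once daily on three consecutive days.
4. Inspect some mice at 72 hours. Unlabeled fibers at this stage support fusion as the source of later signal.
5. Harvest the remainder three weeks after the third dose, fixing without delay. Image mCherry and laminin together with Pax7 or MyoD.
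6. Record each animal's Pax7+ and MyoD+ fractions among mCherry+ single cells.
7. Count complete cross-sections and calculate activation index = mCherry+ fibers / mCherry+ single cells. The ratio includes fused cells and partly corrects for differences in infection.

**Checks:** This procedure rests on little evidence, and outcomes in other laboratories are inconsistent. Before committing the cohort, determine the labeled share of all Pax7+ cells in a small pilot, and use it to set the dose and amount of sectioning. Measure background in injected mice without TVA. Supply EdU over the dosing period to see whether the vector selected cells that were already cycling.

**Decision:** Scrambled-labeled cells should be more than 95% Pax7+ and fewer than 5% MyoD+, with only a small percentage of fibers labeled. If control MyoD remains high, look for unintended damage. If controls are quiet and knockdown raises both MyoD and the index, the depletion study has a sound basis. Use a conditional knockout for that study if it requires gene loss across the pool, since this result describes only transduced cells.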